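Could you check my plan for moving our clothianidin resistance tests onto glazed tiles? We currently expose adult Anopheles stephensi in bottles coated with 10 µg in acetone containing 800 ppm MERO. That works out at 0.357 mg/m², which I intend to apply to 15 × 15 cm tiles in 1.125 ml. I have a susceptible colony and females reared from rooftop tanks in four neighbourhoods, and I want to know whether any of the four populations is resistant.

That dose would leave even susceptible females alive. Insecticides needing MERO can be roughly 10–200 times less potent on tiles, where clothianidin also depends much more on MERO concentration.

Settle the adjuvant first, starting at 2000 ppm and checking tolerance with MERO-only tiles. Then expose your colony to fivefold dilutions from 500 to about 0.006 mg/m², dividing by 50 for mg/ml. Evidence is limited, so confirm near-complete kill on independently coated batches. Use twice the concentration killing 99.9% as a provisional discriminating dose, and keep bottles for reporting resistance.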